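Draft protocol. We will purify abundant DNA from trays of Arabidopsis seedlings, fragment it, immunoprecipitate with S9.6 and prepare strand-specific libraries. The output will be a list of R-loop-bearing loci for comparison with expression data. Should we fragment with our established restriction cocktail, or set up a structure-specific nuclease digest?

Comments. Either way, an enzyme will determine where fragments end, and its habits can mislead anyone who reads those ends as natural borders. Restriction enzymes widen R-loop peaks and S1 shifts their edges, which is why boundary mapping uses hybrid-sparing mung bean nuclease.

Your list, though, makes no use of edges, and you have ample DNA. A broad peak still identifies its locus, so restriction digestion is adequate.

1. Digest with the established cocktail under your normal conditions, and purify the DNA.
2. Treat a portion with RNase H as the customary specificity control.
3. Immunoprecipitate with S9.6 and sequence the strand-specific libraries.
4. List the loci whose signal disappears in the control.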